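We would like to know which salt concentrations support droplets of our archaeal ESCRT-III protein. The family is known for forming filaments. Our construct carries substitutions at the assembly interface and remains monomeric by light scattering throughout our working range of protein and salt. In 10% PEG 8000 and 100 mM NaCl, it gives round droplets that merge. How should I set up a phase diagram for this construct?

Mix your stock directly into a grid of protein and NaCl concentrations, holding PEG, pH and temperature constant. Pretreatment with urea is useful when subunits are trapped in stable assemblies that clump on crowding. Your construct is already monomeric, so urea would only weaken condensation and shift the boundary.

Try twofold protein dilutions against roughly 0 to 500 mM NaCl. Record turbidity at 350 nm five minutes after mixing, and score each well for droplets under the microscope at fifteen. Then sample more finely wherever clear wells border those containing droplets.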